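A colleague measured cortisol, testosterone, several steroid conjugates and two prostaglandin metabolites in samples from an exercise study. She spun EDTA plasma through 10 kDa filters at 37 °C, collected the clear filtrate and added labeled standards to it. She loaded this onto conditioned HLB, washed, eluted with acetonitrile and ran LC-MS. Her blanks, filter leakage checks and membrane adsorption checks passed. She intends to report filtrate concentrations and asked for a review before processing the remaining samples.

Her preparation is suitable, and she should continue with it.

A panel like this needs extra care when the goal is total concentration in whole plasma. Protein must then be precipitated to protect the column, and it can drag bound analytes into the pellet. A short proteinase K digestion before zinc sulfate and methanol precipitation improves recovery in that case, probably by releasing those analytes first.

Her material, however, has passed through a 10 kDa membrane. Albumin and the steroid-binding globulins are much too large to follow, so the filtrate contains essentially no carrier protein, and her extraction produces no pellet. A protease would have nothing to release. Digesting the plasma ahead of the filter would actually spoil the experiment, because it would turn bound hormone into filterable hormone.

She can keep loading the filtrate directly onto HLB, with her usual calibrators, blanks and quality controls in each batch. She should hold the filtration temperature constant, since binding depends on it, and describe the results as ultrafiltrate concentrations, which estimate the free hormone.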